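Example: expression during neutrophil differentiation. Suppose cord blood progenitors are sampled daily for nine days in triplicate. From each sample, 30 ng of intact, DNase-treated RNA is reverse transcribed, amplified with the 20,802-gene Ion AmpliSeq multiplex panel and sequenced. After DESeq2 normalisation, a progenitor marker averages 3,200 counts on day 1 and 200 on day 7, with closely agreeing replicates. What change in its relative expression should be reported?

I start with the arithmetic: 200 divided by 3,200 is one sixteenth. What I need to decide is whether that ratio of counts fairly represents a ratio of transcript abundance.

My first concern is that amplifying more than twenty thousand targets together gives some amplicons an advantage over others. That matters when comparing different genes, but here I am comparing one amplicon with itself, using the same primers, RNA input and protocol. Its characteristic efficiency should therefore largely cancel. To create a sixteenfold change, that efficiency would have to differ substantially and reproducibly between days. With limited cycling and a separate primer pair for each target, I would expect any such distortion to be modest. Plateauing of an abundant amplicon would tend to compress the difference, and 3,200 counts does not suggest a dominant target in a typical library of millions of reads.

I also wonder about composition, because differentiating neutrophil precursors make large amounts of granule protein transcripts, which take reads away from everything else. That could mislead a simple reads-per-million comparison. DESeq2 instead uses the median ratio across genes, so a minority of strongly induced transcripts has little influence. Most measured genes would have to shift together by a very large factor for normalisation to explain this result. A general change in RNA per cell could go unseen, but that affects absolute copies per cell, and the question concerns relative expression. Meanwhile, 200 counts is comfortably above the range where sampling noise would obscure a change this large.

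I would report an approximately sixteenfold decrease in relative expression from day 1 to day 7, which is a log2 fold change of −4, or a fall of about 94% to 6.25% of the day 1 level. I would attach the DESeq2 uncertainty estimate and describe it as a change in the cultured population.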